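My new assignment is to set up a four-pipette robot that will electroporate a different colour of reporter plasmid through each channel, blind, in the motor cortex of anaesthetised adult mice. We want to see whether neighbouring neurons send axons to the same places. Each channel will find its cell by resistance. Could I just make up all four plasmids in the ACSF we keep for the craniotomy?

No, because in mouse cortex blind pipettes filled with ACSF or saline find neurons but fail to label them. Four channels would just repeat that failure four times while showing me good contacts. Potassium gluconate internal solution does label cells, so that is what I need.

I'll mix 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. I'll split it four ways, add each plasmid at 0.1–0.2 µg/µl with 250 µg/ml Alexa-594, filter at 0.2 µm, and load one mixture per channel.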